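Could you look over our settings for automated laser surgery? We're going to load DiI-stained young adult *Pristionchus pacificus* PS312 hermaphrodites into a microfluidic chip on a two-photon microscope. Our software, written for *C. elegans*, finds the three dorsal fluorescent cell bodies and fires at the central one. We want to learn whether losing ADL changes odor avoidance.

Firing at the central cell will probably kill ASK. In your animals, the rear cell, AM2, has the axon characteristic of ADL, skipping the commissure and splitting dorsally and ventrally. The two ahead of it are tentatively ADF (AM9) and, in the center, ASK (AM4).

Before any surgery, image separate DiI and DiO batches in the chip. DiO should mark one dorsal cell per side, at the trio's rear position. If it doesn't, test the stain on *C. elegans* and trace axons. If it does, retarget the software to that rear cell.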